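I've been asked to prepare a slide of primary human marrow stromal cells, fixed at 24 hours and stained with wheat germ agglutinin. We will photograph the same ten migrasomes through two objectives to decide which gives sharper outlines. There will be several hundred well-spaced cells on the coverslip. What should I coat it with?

My instinct is fibronectin, which means choosing for one route to a structure that has two. That can cost yield, because the other route goes unconsidered. These cells also make migrasomes by retracting while stationary, and poly-L-lysine gives more per cell, probably through firmer anchoring.

But abundance would have to affect my answer for that to matter. Both objectives will see the same ten objects, and having more elsewhere on the glass can't change which lens is sharper. With roughly a third of cells carrying migrasomes on fibronectin, I'll have plenty. I'll coat with fibronectin at 5 µg/cm² as usual, pick ten, and photograph each through both objectives.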